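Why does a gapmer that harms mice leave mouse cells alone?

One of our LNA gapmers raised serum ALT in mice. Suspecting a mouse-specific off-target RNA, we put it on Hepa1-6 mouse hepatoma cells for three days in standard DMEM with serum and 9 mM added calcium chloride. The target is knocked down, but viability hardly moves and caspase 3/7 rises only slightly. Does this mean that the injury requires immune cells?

Hepatoma cells fed glucose make much of their ATP by glycolysis, so they can survive mitochondrial damage from a gapmer. Your knockdown proves only uptake. Before blaming immunity, repeat in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂, which forces reliance on respiration. Titrate to 2–3 µM for two to five days, normalizing to oligo-free wells in that medium. Dose-dependent death would show that the oligo can kill without immune cells. Support comes from just one cell line, so confirm that toxic and tolerated controls separate in yours.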